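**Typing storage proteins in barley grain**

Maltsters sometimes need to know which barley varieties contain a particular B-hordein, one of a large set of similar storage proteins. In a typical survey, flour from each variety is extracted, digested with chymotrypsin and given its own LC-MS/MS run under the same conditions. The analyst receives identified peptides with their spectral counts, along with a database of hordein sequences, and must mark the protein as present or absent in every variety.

A short list of unique peptides does not establish presence in such a family. Varieties without the gene can produce several, sometimes covering nearly half of the distinguishable sequence. A two-peptide criterion then admits false positives, while a zero-peptide criterion may recognize no negatives. Background differs between laboratories, so include a variety known to lack the gene where possible. What marks a real positive is strong signal along the whole protein.

1. Remove peptides that match more than one hordein, and align the target's remaining peptides to its mature sequence.
2. Mark all residues that they cover in at least one variety. Compute each variety's coverage as 100 × marked residues covered in that variety / all marked residues.
3. Select exclusive peptides that span this region without overlapping. Compare their counts across varieties, peptide by peptide, and average them within each variety.
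4. Graph coverage against this average, and set boundaries in the space between the two clusters. Do not borrow thresholds from other datasets.
5. Record almost full coverage with consistently high counts as present, and patchy coverage with trace counts as absent. Leave other patterns open. High counts over only part of the sequence may signal a divergent allele, truncation or gene fusion.
6. Treat an abundant hordein common to all varieties in the same way. A parallel decline points to loading or run quality.

The procedure requires clear positives and well-distributed exclusive peptides. Where varieties form a continuum, report abundance. Its supporting evidence is narrow, so check representative calls by genomic sequencing, full-length transcripts or a specific antibody. An absent call alone does not prove gene loss.

Never use the coverage criterion on tandem mass tag batches that may mix positive and negative varieties. Negative channels can display most of the target's peptides, probably through co-isolation and reporter interference. Compare intensities with known negatives in that batch, allow for differences as small as about twofold, and confirm independently.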